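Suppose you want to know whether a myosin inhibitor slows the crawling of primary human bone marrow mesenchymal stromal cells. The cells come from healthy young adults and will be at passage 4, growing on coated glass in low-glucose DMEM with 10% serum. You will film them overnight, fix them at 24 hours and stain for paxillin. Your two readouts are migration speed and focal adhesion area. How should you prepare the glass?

Most people would reach for fibronectin, and before we agree, let us recall when that habit costs you something with these cells. It does so when you want to image as many migrasomes per cell as possible. Migrasomes are the vesicles that grow on retraction fibres, so a surface that supports crawling seems the natural choice. Yet these cells can also make them by pulling back an edge while staying in place, and at 24 hours they carry more on poly-L-lysine than on fibronectin. For that job you would coat glass with poly-L-lysine at 5 µg/cm² and fix after about a day.

Now look at what we are measuring. We want speed and adhesion area, and nobody is scoring migrasomes. Having more of them would improve neither measurement. What we need is a matrix that integrins bind and on which the cells crawl and build focal adhesions, and fibronectin provides it.

So coat the glass with fibronectin, use the same coating for inhibitor and vehicle, and go ahead with the filming.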